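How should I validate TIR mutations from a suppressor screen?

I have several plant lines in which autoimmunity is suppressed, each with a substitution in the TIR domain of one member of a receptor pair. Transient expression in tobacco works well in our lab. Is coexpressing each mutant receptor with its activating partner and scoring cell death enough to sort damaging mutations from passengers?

No, because a defective receptor can still kill cells when overexpressed with its partner. Run that assay, and also express each substitution in the isolated TIR fragment, with no partner or effector. This requires a fragment whose wild-type version reliably causes death. Immunoblot both forms before the tissue collapses. A variant is impaired if it accumulates normally but reproducibly loses activity in either test. Only those active in both are candidate passengers. The evidence for this rule is limited, so verify candidate passengers and conflicting results with crosses.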